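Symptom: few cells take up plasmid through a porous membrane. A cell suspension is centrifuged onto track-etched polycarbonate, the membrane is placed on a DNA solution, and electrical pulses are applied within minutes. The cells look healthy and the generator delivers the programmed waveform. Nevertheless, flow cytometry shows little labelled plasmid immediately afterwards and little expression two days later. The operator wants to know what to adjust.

Most people first raise the voltage. Examine the surface before doing so, because stronger pulses can injure cells without correcting poor contact. Centrifugation brings cells to the pores, but a tight seal probably also requires rapid adhesion. With freshly spun INS-1 cells, expect very little delivery on bare, polyvinylpyrrolidone (PVP)-coated or even fibronectin-coated polycarbonate, and dramatically more on alumina.

1. Leave spare cells on your current membrane and inspect them over five hours. Clumping instead of individual spreading suggests weak adhesion.
2. Have membranes coated with about 12 nm of alumina by atomic layer deposition at 90 °C. This is the change that matters most. Start with 200 nm pores and about 0.6% porosity. The coating narrows the pores to about 176 nm.
3. Spin down about 2,700 cells/mm² at 200g for one minute, and set the membrane on 0.2 mg/ml labelled plasmid in water.
4. With electrodes 0.5 mm apart, apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz.
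5. Run your current surface beside alumina, which serves as the positive control. Use your real delay between spinning and pulsing, since extra attachment time could conceal the fault. Include untreated cells and cells pulsed without plasmid.
6. Measure the label at once. Reseed a known number of cells, then measure expression and absolute cell count at 48 hours, because viability stains miss cells that have washed away.

If only alumina works, adopt it. If both surfaces fail, check the plasmid, electrical contact and pulse settings. If delivery improves but counts fall only with plasmid, try less DNA, accepting that more cells may go untransfected.

The evidence comes from one cell line, and sealing is an inferred explanation, so let your pilot establish the efficiency. Support for the fibronectin warning is thin, and it does not extend to cells cultured on the membrane for hours.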